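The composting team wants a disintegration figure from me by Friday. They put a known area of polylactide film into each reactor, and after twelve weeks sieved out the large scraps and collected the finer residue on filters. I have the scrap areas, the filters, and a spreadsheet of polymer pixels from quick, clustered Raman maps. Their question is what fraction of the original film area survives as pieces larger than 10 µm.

The surviving fraction is scrap area plus fine fragment area, divided by starting area, so I have to trust that spreadsheet before using it. I doubt I can. Quick maps fail to classify weak spectra, which strips off fragment margins and erases some fragments. The fine area could be around three times what is listed, and the film would look more thoroughly broken down than it is.

I will go back to the filters and photograph them in darkfield. Provided the pieces aren't touching, I can outline them by local thresholding and validate that against my own tracings. From N detected objects I'll pick n at random, take a central 20 s spectrum of each, and match it to the library. The optical area of confirmed polylactide, multiplied by N/n and scaled for any aliquot taken, goes into the fraction.

This bias hasn't appeared consistently across laboratories, so I'll overlay the old maps to see how much confirmed area they captured. If Friday comes first, I'll label the map-based survival a probable underestimate and apply no guessed multiplier.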